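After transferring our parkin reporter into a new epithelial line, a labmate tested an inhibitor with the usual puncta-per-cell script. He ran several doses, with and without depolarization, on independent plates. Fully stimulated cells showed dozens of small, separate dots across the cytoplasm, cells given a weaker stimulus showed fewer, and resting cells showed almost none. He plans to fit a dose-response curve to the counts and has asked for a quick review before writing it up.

His plan is sound, and he should go ahead with the counts. The thing to check after a change of cell line is whether more recruitment still produces more separate objects. That fails when cells pack the protein into one or two large masses, which an inhibitor can shrink and dim without eliminating. Such cells call for area and intensity measurements. His cells make dozens of distinct dots, and the weaker stimulus makes fewer, so the count has room to register a partial response.

He should average puncta per cell within each well, plot those averages against inhibitor dose, and fit the curve for each plate. The independent plates provide the replication for his uncertainty estimate. Wells given inhibitor alone will show whether the compound produces dots by itself.

The ordinary checks still apply. He should glance at the segmentation outlines, confirm that the imaging time suits this line, and look for cell loss or rearranged mitochondria. If those are in order, a dose-dependent fall in counts can be reported as reduced recruitment at the time he sampled.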